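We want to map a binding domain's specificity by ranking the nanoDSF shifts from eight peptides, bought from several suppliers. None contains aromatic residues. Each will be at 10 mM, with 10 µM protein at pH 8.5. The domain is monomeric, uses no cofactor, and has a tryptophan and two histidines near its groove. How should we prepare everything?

Peptide fluorescence is the customary worry, but without aromatic residues yours should contribute little.

Look instead at the thousandfold excess. At that ratio, a 0.1 mol% impurity is as plentiful as the protein, and if it stabilises the fold, the main ingredient gets the credit.

Your histidines could bind zinc supplied unevenly by those stocks, making the dirtiest peptide seem the favourite. Metal already on the protein could also raise the baseline. Neither is certain, but both are testable.

Since adventitious metal may boost Tm even outside metalloproteins, prepare an untreated series and a Chelex-treated one. Equilibrate washed resin in assay buffer, then treat the protein, the buffer and each peptide in separate tubes, using about 50 mg per mL for an hour. Transfer the liquids to metal-free plastic and recheck pH and concentrations. Melt both series in triplicate, including protein alone, and rank the peptides by their treated shifts from the treated baseline.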